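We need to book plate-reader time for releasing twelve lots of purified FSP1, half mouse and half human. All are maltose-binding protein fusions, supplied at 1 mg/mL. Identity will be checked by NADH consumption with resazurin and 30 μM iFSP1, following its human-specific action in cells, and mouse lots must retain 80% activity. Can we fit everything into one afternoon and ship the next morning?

The timetable leaves no room to test an acceptance rule imported from a different experimental system. An inhibitor can look absolute in culture yet offer just a modest margin between purified enzymes. When the dose overshoots that margin, correct material fails, and repeating the measurement fails it again.

Your six mouse lots are the ones at risk. You could reach shipping day believing that they contain human protein and begin purifying replacements for nothing.

Purified mouse FSP1 can be inhibited by iFSP1 in this assay. Its IC50 is around 13 μM, while that of human FSP1 is around 0.33 μM, so 30 μM should leave approximately 30% and 1%. These values come from a single laboratory, and the mouse effect has no accepted explanation. Your fusions could behave differently, which only their own curves will settle.

Book calibration sessions before promising a date. Titrate a verified lot of each fusion across 0.01–100 μM, solubility allowing, with the release assay's substrate concentrations. Pick the geometric mean of the IC50 values, which would be about 2 μM if the figures carry over. Establish non-overlapping limits in independent runs. Then use your afternoon for the twelve lots, with both references on the plate, and reserve time for intact mass on any ambiguous ones.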